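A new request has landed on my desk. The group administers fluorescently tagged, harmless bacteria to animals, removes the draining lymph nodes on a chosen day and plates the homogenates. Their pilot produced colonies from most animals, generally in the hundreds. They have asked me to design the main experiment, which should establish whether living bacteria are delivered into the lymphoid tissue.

These colonies come from everything the forceps picked up. Lymph carries bacteria along vessels to the node's margin, where they can lodge, and homogenizing mixes that margin with the interior. I could get up to roughly a thousand colonies with hardly any entry, and I doubt that tidier dissection would prevent it. That figure rests on limited evidence, so I need to see how our organism is distributed.

I will divide the animals between plating, for viability, and microscopy, for position. Nodes for microscopy will keep their capsule and adjacent tissue. They will spend a day in 4% paraformaldehyde and a day in 30% sucrose, at 4°C throughout, before I freeze them in embedding medium and take 10 µm longitudinal sections at multiple levels.

How much must I image? For N bacteria and an imaged fraction f, I expect N × f sightings, with probability exp(−N × f) of seeing nothing. If N were 200 and f were 0.01, I would miss them about 14% of the time, and more often if they clump. I may need the entire node.

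I will stain B220, CD3 and nuclei in channels clear of the reporter. Then comes the essential work: tiling each full section at about 40×, borders included, and placing every intact bacterium in surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Each animal gets four counts and a lymphoid fraction, (B + T) ÷ total.

For controls, I need tissue from animals given untagged bacteria, plus colonies grown without selection to check that the tag persists. An antibody could confirm identity, though it would pick up fragments too.

If plates grow but the bacteria are all peripheral, I will report drainage without demonstrated entry. Intact bacteria in lymphocyte zones alongside growth would support live delivery on that day, although I still could not call any particular glowing cell alive.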